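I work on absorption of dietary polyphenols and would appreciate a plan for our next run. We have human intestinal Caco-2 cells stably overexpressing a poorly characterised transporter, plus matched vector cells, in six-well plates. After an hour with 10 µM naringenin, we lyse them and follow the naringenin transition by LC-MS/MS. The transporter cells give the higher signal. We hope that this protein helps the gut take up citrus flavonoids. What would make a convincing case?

Most people would repeat the lysate measurement with more clones, but that would leave the direction unresolved. Caco-2 cells convert naringenin into glucuronides and sulfates, which your transition misses. Where conjugation is fast, free compound can rise while the cell's total falls, so an exporter can look like an uptake carrier. Evidence for that reversal is limited and comes from plant cells, so test it directly.

Start by comparing dosed and undosed vector cultures to identify the derivatives. Then dose wells of equal cell density, and promptly freeze both cells and medium. Quantify naringenin and each conjugate in both, using appropriate conjugate standards.

The decisive calculation is to sum all forms, in moles per well, for cells (C) and medium (M). Compare C/(C + M) between lines, checking that C + M recovers a similar share of the dose. Higher retention with a depleted medium supports your uptake hypothesis. Lower retention with an enriched medium supports efflux, while unchanged retention points to altered metabolism or compartmentation. None of these outcomes identifies which chemical form the protein carries.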